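Empty selection plates could easily be read as meaning that a Bacillus library contains no oxidant-tolerant mutants. Yet a diamide dose that merely delays growth in broth can stop every colony on agar, probably because a crowd consumes the chemical while isolated cells face constant resupply.

Electrode placement has a similar trap. Slow waves reverse polarity deeper in rat pups' cortex than in adults', because middle-layer currents are immature, and scaling the adult depth down for a smaller brain makes the miss worse. Both expectations preserve the properties of the setting that produced them.

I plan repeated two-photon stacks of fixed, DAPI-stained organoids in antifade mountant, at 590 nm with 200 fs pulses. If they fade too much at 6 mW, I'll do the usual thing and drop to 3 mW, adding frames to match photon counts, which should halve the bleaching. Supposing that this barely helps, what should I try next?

That promised halving rests on cubic bleaching, imported from other fluorophores much as the plate dose was from broth. For a dye with a shallower response, it oversells dim light. Dropping power again would resemble shrinking the adult depth: more effort in the service of the wrong rule.

DAPI under these conditions has a bleaching exponent above 1 but no greater than 2, close to its signal exponent of about 1.7. This is unexplained and only lightly tested. A threefold power change should alter fading 3–9 times, not 27, and leave the cost per photon about level.

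I'll therefore measure fading rate over signal per frame on fresh fields at 3, 4.5 and 6 mW. If that ratio is flat, I'll return to 6 mW and collect fewer photons, cutting frames or repeat stacks as far as my measurement allows.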